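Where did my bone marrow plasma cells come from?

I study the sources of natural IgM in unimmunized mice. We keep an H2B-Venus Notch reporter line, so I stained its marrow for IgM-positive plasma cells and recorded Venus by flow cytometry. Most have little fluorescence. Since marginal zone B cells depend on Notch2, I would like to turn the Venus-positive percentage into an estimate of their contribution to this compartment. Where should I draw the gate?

People commonly treat a histone fusion as an inherited label that only halves at division, but that assumption is unsafe in differentiating B cells. No gate will give you ancestry. Among cells that have divided equally often, those nearer the plasma cell state are more often dim, and most plasma cells in vivo are dim. Moreover, roughly half of marginal zone cells are dim from the outset despite high Hes1. Their higher Irf4 and Blimp1 suggest that you would miss the likeliest precursors.

Report your percentage simply as reporter fluorescence. Sort dim and bright plasma cells and measure Notch2, Hes1 and Dtx1 alongside marginal zone cells. Low transcripts would support real shutdown now, while leaving origin open.

Whether differentiation actively removes Venus is unsettled. To check, stimulate dye-labeled bright and dim marginal zone cells separately. Compare background-subtracted Venus in each CD138 bin with the starting value divided by 2^n after n divisions, using only predictions above background. A shortfall suggests extra loss. For ancestry itself, transfer congenically marked precursors or use a permanent genetic label.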